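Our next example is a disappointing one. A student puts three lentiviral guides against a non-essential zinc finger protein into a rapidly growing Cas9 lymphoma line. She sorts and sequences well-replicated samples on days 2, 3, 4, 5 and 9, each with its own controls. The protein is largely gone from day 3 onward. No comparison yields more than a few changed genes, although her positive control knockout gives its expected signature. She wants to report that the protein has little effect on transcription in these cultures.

Can she say that? Think about when a quiet knockout pool misleads us. If dividing cells are first sampled a week or more after transduction, a response may already have come and gone, through compensation or overgrowth by cells that kept the gene working. Reports differ on how common that is, and you check by looking at about day 4, or day 2 for an essential gene.

Now look at her harvest dates. She has every day from 2 through 5, with matched controls, and the protein was depleted within that window. A large early response had every chance to show itself. Her positive control also tells us that the assay could detect one.

So she should take the ordinary reading. She compares each guide with its same-day controls, reports the effect sizes with confidence intervals, and concludes that depleting this protein changes little in this line under these conditions. It might matter in another tissue or after a stimulus, but she needs no further harvest to write the sentence she proposed.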